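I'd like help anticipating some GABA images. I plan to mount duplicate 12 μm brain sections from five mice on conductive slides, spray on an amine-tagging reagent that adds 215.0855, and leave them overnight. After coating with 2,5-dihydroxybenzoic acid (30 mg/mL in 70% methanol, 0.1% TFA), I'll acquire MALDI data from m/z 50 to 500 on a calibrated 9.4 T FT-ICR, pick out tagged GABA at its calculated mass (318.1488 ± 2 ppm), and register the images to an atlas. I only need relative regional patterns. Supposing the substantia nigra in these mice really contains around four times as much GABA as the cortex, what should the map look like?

GABA (103.0633) plus the tag gives 318.1488, so the target mass is right. Matrix or untagged tissue ions could fall nearby, but the window is only about ±0.0006 wide, and a 9.4 T FT-ICR separates ordinary neighbors well at this mass. Oxygen-rich DHB clusters have much smaller fractional masses. An interfering ion would need both a nearly identical mass and an intensity rivaling that of a tagged millimolar metabolite, which is unlikely.

Exact mass cannot separate identical formulas. Other aminobutyric acids are too scarce in brain to matter much, but tagged glutamate that lost CO₂ would also match. Since cortical glutamate is roughly five to ten times as abundant as GABA, a few percent conversion at similar response would soften the contrast. Erasing it would require extensive conversion, which is less likely with mild tagging and soft ionization. A tagged glutamate spot would show the size of this contribution.

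Regional differences in tagging yield and ion suppression can also shift the ratio, but would have to disadvantage the nigra about fourfold to hide it. That is implausible between these two gray matter regions.

The map should show the substantia nigra, especially pars reticulata, as a distinctly bright region against a dimmer but detectable cortex, with white matter low. The contrast should be severalfold, though not necessarily exactly four. The pallidum and hypothalamus should also be bright where sectioned, and the method is suitable for these relative patterns.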